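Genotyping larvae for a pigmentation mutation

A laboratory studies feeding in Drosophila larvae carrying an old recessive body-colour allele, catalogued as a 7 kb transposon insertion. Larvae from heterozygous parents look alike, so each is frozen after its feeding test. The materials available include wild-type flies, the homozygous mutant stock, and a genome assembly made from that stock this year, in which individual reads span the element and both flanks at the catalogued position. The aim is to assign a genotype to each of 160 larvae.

A three-primer PCR suits this problem. It depends on the insertion actually lying between the flanking primers, which a catalogue entry and a correct phenotype cannot guarantee. Stocks of ebony e^1, for example, can give wild-type-sized products across the annotated exon 2 insertion, making the deletion allele e^11 a safer choice. Findings are mixed across laboratories, so the check belongs in one's own flies. Here, reads from the working stock span the insertion, and the usual design can proceed.

1. Using the assembly, choose a forward primer about 200 bp before the insertion and a reverse primer about 500 bp after it. Confirm that both also match the wild-type chromosome, which will give about 700 bp.
2. Choose a third primer about 150 bp inside the element, facing the forward primer. This pair will give about 350 bp from the mutant chromosome. Match the melting temperatures of all three.
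3. Set an extension time sufficient for 700 bp but far too short for the 7.7 kb product spanning the element.
4. Prepare single larvae from each parental stock and from a cross between them, using the extraction intended for the experiment. Amplify these alongside a water blank and separate the products on a 1.5% agarose gel.
5. Confirm that wild type gives only 700 bp, the homozygous mutant gives only 350 bp, and the heterozygote gives both. Shorter products can dominate, so reduce the transposon primer if the heterozygote's upper band is faint.
6. Run the experimental larvae with these controls. Repeat any empty lane, since it indicates a failed reaction.
7. Compare the totals with a 1:2:1 ratio. With equal survival, expect roughly 40 wild types, 80 heterozygotes and 40 mutants.

The calls can then be matched to the feeding records without changing the allele or the assay.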